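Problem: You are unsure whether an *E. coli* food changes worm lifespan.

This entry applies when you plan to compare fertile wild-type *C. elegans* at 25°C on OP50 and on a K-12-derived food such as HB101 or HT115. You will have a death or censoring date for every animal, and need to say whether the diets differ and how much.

Solution: Allow for a difference concentrated in early deaths. Both named foods extend mean lifespan by roughly 15%, but the survival curves converge with age, so the default logrank test may detect nothing. Never take that as evidence of a small effect. Read the plausible size from a confidence interval for the difference between Kaplan-Meier means. Before collecting data, designate the generalized Wilcoxon test, which favours early deaths, as primary, and present logrank too. If you have already looked at the curves, fix Wilcoxon as your choice now and confirm with a fresh trial.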